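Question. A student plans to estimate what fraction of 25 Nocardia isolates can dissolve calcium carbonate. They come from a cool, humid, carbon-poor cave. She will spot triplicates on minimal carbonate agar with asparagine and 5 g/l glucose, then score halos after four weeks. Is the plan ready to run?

Model answer. Inability would be inferred from one well-supplied condition. Effects that depend on a challenge disappear when it is omitted, and replication cannot restore them. For instance, a peptide that lowers sodium current in sensitized sensory neurons looks inert in resting ones.

Sugar-fed colonies may resemble those resting neurons, making the estimated fraction too low.

In cave Streptomyces, glucose can suppress dissolution on minimal agar, by an unknown mechanism, despite promoting it on dilute nutrient agar. For Nocardia this is only a suspicion, but the plan should test it. She should spot every isolate on minimal agar containing 2 g/l CaCO₃, both without sugar and with 5 g/l glucose. If clearly more isolates clear only without glucose than only with it, the original screen would have undercounted.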